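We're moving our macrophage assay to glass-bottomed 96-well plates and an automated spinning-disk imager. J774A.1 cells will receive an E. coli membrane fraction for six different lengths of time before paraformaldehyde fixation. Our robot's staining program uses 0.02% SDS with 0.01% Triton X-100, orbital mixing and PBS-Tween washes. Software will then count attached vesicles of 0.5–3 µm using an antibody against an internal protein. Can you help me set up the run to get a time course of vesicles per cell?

Each count from your imager will come from a vesicle that formed, stayed attached through every liquid exchange, and took up the stain. Staying attached is the difficult part. On these stimulated cells, fixed vesicles detach in 0.01% SDS plus 0.004% Triton X-100, and your program exceeds both concentrations. The software would count whatever was left.

The most important change is to cut the detergent, and the liquid handling also needs to be gentle. Program the run as follows.

1. Turn off orbital mixing. Dispense slowly against the well wall, and aspirate slowly from the edge.
2. Stagger the stimulations so that they finish together. Fix with 4% paraformaldehyde in PBS at 37 °C for 45 minutes, then rinse gently.
3. For each 10 mL in the reservoir, use 9.79 mL of PBS, 150 µL of 0.1% SDS and 60 µL of 0.1% Triton. This makes 0.0015% SDS with 0.0006% Triton.
4. Give every well 8 minutes in this solution at room temperature, then one slow PBS wash.
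5. Block with 5% bovine serum and wash. Incubate for an hour with primary antibody and an hour with secondary, both in PBS. Replace all PBS-Tween with plain PBS, and flush it out of the lines beforehand.
6. Add mounting medium with DAPI and acquire confocal stacks.

Include no-detergent and isotype wells in a pilot plate. If internal signal is weak against those controls, first try small increases in the detergents, staying well below the detaching concentrations. At each increase, check retention by counting vesicles on the same cells in transmitted light before and after staining.

Even this program will lose numerous vesicles, and there is no established fraction to correct by. Use identical settings for all six time points, and plot the curve as a lower bound on attached vesicles per cell.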